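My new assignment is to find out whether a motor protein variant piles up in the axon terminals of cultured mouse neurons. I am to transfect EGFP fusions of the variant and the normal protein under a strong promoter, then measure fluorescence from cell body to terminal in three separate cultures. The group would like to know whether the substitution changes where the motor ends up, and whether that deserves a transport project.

My first instinct is that EGFP cancels out, since both proteins carry it. But that assumes it affects them equally. An overproduced mutant can change its distribution with the label while its normal counterpart looks unchanged. I know this only for a weakened kinase in Tetrahymena cilia, so I need to find out for this motor. More cultures would just repeat the same fusion.

I need four constructs, then. I will add mCherry versions of both, since that protein is monomeric and unrelated to EGFP, and leave the promoter, linker, tagged end and neuron source alone. I must check that the red wild type still moves properly. Then I will image everything together at similar expression, remembering that red and green brightness are not directly comparable, and plot mutant against normal along the axon for each color.

What if only green piles up? I could not assume red was truthful. I would record a tag-dependent result and try staining the untagged variant at that level, with cells lacking the antigen as controls. I will recommend the transport project if both colors show the pileup.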